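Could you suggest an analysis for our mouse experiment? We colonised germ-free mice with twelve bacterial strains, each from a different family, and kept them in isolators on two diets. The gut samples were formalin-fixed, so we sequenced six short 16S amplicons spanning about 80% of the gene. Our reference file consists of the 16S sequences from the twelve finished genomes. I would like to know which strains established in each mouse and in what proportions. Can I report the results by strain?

Most people would match the reads to the twelve genomes' sequences and report one abundance per strain, and that is the right approach here.

Identification becomes a problem when a reference is crowded with near-identical sequences, because a single neighbour differing only outside the sequenced bases makes an entry indistinguishable. Against unclustered Greengenes, a panel like yours leaves more than half of the entries non-unique. Your mice, however, received twelve known strains from twelve families, and those strains are the entire reference. They have no such neighbours, so the Greengenes rate does not apply.

Proceed as follows.

1. Run in silico PCR on the reference, allowing about two mismatches per primer. Keep the bases your reads cover, excluding primers. This supplies the expected sequences and shows which regions each strain should yield.
2. Label every 16S copy with its strain. Copies within a genome may be identical or slightly different, but they all count towards the same organism.
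3. Quality-filter the reads, assign them to regions by primer, and trim the primers off.
4. Fit one abundance vector per mouse to all six regions by maximum likelihood. Let a strain contribute only to regions in which it amplifies, so that a primer mismatch is not read as low abundance.
5. Sum the copies belonging to each strain. If you want approximate cell proportions, divide by each genome's 16S copy number and renormalise.
6. Process extraction blanks and a known mixture of the twelve strains alongside the samples. Use them to set a detection threshold and check precision and recall. Inspect any abundant unmatched reads for contamination.
7. Report detection and relative abundance by strain, then compare the diets, accounting for shared cages.

You can use the strain names directly, with no need to report groups of indistinguishable candidates.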